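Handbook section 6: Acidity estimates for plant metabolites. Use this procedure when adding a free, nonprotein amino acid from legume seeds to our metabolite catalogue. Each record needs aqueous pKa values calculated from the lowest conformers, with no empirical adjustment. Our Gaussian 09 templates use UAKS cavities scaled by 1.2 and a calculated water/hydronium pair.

With these cavities and this reference, unadjusted IEF-PCM overshoots amino acid pKa values by about two units on average.

1. Optimize with IEF-PCM/`6-31+G*`, since only the final energies need different treatment.
2. Run M06-2X/`6-31++G**` single points using `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Avoid ωB97X-D, which reverses the benefit.
3. Enter `ICOMP=4` alongside `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. D-PCM removes most of the overshoot only with this escaped-charge compensation.
4. Treat water and hydronium identically, because both enter the proton-transfer free energy, ΔG. Record ΔG/(2.303RT) − 1.74 as the pKa.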